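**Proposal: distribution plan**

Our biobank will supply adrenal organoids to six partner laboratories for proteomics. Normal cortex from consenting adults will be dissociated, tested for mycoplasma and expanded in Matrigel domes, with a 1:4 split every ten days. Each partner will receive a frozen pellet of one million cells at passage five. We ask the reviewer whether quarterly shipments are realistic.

**Review**

The timetable compounds a growth rate taken from cultures with another mode of formation. Steady multiplication in gel depends on stem cells that restart an organoid after every split. A population that must instead reassemble is probably held back by the gel, and a projected gain can become a loss.

That applies to adult adrenocortical cells, which divide sparingly. They grow as adherent cells in Matrigel, and most are not recovered through passaging. The forecast is thus much too high, and partners could receive nothing.

I would promise no dates until production is moved to matrix-free suspension, where these cells self-assemble and expand. Use 24-well plates coated for two hours with 1.6% Pluronic F-127 and rinsed twice with PBS, at about 30,000 cells per well. Harvest by passage three, because experience so far, though narrow, is that expansion drops steeply thereafter. Replace the fixed split with one based on each donor's ratio of recovered to seeded cells. Work back from six million cells to the number of starting wells, and schedule shipments from that.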